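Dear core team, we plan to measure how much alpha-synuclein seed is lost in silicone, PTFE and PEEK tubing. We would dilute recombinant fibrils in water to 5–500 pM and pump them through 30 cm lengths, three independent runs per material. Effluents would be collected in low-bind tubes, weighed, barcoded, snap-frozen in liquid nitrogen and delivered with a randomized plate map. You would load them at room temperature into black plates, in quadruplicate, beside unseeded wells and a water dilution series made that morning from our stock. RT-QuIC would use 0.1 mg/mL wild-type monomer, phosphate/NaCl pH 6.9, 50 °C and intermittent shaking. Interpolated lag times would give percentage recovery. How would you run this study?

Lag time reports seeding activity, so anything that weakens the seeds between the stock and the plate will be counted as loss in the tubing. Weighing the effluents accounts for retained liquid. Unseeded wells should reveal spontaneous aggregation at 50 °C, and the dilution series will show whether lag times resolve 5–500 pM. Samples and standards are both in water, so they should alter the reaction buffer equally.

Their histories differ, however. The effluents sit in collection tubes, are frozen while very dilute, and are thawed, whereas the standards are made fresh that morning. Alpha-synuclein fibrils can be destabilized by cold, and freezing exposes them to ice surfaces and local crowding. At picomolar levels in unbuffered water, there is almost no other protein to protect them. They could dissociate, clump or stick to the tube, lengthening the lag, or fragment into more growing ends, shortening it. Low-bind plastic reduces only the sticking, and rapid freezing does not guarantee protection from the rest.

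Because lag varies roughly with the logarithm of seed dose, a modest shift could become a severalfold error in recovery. Can we at least assume that freezing would make the recovery estimate conservative? We cannot, because lag depends on the number of growing ends, and the same mass broken into shorter pieces has more of them. If freezing fragments the fibrils, the effluents would rise earlier than fresh standards of equal concentration. Tubing that retained much of the seed could then look harmless, or even give recovery above 100%. A believable figure would be no reassurance, since activation and real loss could cancel.

Nor would freezing every effluent just once, in the same way, rescue the percentages, because the standards would still have escaped that step. The shift need not be equal at 5 and 500 pM, so a single correction factor is unsafe too. I cannot tell its size from the design, but references with the same history across the whole range would account for it.

I would run the study with one change: on each pumping day, make the water calibration series from the same input, bypassing the tubing and extending from 500 pM to below 5 pM. Give it the same tubes, volumes, holding time, snap-freezing and single thaw as the effluents, and read recovered seeding activity against that curve.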